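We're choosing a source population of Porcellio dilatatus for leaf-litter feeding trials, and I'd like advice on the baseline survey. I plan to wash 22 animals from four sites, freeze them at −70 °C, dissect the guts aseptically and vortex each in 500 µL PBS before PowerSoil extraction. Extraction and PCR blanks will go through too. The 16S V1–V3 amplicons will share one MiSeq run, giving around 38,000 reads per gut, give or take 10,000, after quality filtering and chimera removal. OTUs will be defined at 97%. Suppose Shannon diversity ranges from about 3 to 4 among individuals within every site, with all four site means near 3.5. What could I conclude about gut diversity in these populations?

PowerSoil was designed for mixed microbes on particles rich in humic inhibitors, and a woodlouse gut packed with decaying litter is similar material. The method does assume that the cells reach the bead tube. Vortexing may leave wall-attached bacteria behind, and thawing may release DNA into the PBS, so the tissue and liquid should go in together. Modest losses shared across sites are unlikely to erase a large difference.

Soil profiling also assumes that no host-associated sequence swamps the library, whereas isopod tissue can carry symbionts such as Wolbachia. Overwhelming dominance would, however, give low Shannon values. With natural logarithms, one OTU taking 80% of reads would hold the index below 2 even with a thousand others sharing the remainder. Values of 3 to 4 argue against that, and the taxonomy table will reveal any smaller contribution.

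Unequal depth could make diversity track read count if libraries were very shallow. At roughly 28,000 to 48,000 reads, however, a taxon at 0.1% still yields about 28 to 48 reads. The taxa missed are too rare to move Shannon appreciably, let alone by a whole unit.

The supported conclusion is that gut bacterial diversity is similar across the four populations, at roughly 33 effective OTUs, with individuals (about 20 to 55) varying more than site means. Five or six animals per site leave differences of roughly half a Shannon unit unresolved. The index includes bacteria passing through with food, and equal values do not establish equal composition or digestive function. Diversity gives no reason to prefer a site, so the choice can rest on composition, animal health and ease of collection.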